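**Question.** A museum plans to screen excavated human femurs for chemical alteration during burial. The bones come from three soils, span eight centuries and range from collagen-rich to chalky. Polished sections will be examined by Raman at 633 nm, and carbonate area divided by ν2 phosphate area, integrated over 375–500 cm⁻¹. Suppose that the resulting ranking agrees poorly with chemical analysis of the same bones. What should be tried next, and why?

**Model answer.** The denominator is the total signal in a window, taken from mixtures whose other ingredients vary. If any of those ingredients registers in the window, its variation will pass for variation in the target. In two-colour microscopy, for example, stray violet light can excite a green indicator during the red exposure, so that green fluctuations appear in the red record.

In these femurs, the varying ingredient is surviving organic matrix. It enlarges the apparent phosphate area, lowering carbonate-to-phosphate most in collagen-rich bones. Protein loss could therefore be mistaken for carbonate uptake, and collecting more spectra would only reproduce the error.

The next step is to reanalyse the spectra, separating the known matrix shoulder at about 380–410 cm⁻¹. It must be neither counted as mineral nor used as the foot of a baseline, which would cut away phosphate. Remove any remaining background with a line anchored near 370–378 and 495–505 cm⁻¹. Then fit 375–500 cm⁻¹ with an organic Gaussian near 392 cm⁻¹ and four phosphate Gaussians, limiting their widths. Check that the organic area follows amide III, and rank the bones again using only the four phosphate areas.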